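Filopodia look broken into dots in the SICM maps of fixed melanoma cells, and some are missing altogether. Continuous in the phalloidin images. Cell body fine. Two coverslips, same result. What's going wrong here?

The likeliest cause is that your pixels are too coarse. Filopodia are only about 100 to 300 nm wide, so at settings that suit a cell body, the pipette lands on them at some points and misses at others. Adaptive scanning makes this worse, because its quick prescan can classify a square containing a filopodium as flat and then sample it sparsely. Turn that off and rescan a 3 to 5 µm area with 30 to 50 nm pixels. If the dots join up, you have your answer.

If gaps remain, the pipette is probably failing to sense them in time. A thin strand blocks little current, so a wide pipette or a large setpoint can carry on past it or push it aside. Try an opening of 50 to 100 nm, a setpoint of 0.3 to 0.5% if noise allows, and half your approach speed. Keep hops at 2 to 3 µm, or higher beside the cell body, so you clear raised ones.

Some filopodia may also be unattached and moving, even after fixation. Scan the same spot twice, and suspect this if the dots shift or streak while the cell edge stays put. Those lying on the glass should image well, and a fibronectin or collagen coating can give you more of them, although it also changes cell behaviour. Ones waving above the surface may never map reliably.

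Real beading from fixation is less likely given the phalloidin, but actin staining doesn't prove the membrane is smooth. Suspect it if the same beads recur at fine pixel sizes. Fix with warm 4% formaldehyde plus 0.1 to 0.2% glutaraldehyde for 15 minutes, wash gently and never let the coverslip dry. Do SICM before any Triton, which strips the membrane you're trying to sense.

If some still escape, take counts and lengths from fluorescence, and use SICM for heights of the attached ones. Staining the same cell afterwards will show exactly which you missed.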